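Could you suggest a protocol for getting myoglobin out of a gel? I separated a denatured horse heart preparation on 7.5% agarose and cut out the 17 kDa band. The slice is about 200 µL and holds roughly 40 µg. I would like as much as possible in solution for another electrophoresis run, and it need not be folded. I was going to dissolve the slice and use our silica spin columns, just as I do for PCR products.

The columns will work, but the DNA procedure tends to leave protein stuck on them. The change that matters most is adding a thiol reductant before you heat the slice. Oxidation during melting may produce aggregates that resist elution, although that explanation is unproven and the benefit may differ between proteins.

1. Add 2 mL of 7.5 M NaI and 800 µL of 3.75 M NaCl. The resulting 5 M NaI and 1 M NaCl bind protein better than guanidine buffers do.
2. Confirm the agarose concentration. Yours is 7.5% divided by 15, or 0.5%, safely under the 0.8% above which recovery falls.
3. In a fume hood, add 30 µL of fresh β-mercaptoethanol, which is about 1%. Do this while the tube is still cold, because even 2% DTT supplied only at elution leaves recovery poor.
4. Adjust the pH to just below 5. This gives a modest gain for proteins under about 25 kDa.
5. Warm the tube only until the slice disappears, then spin the liquid through one column in portions. Save the flow-through.
6. Rinse with absolute ethanol and save the rinse. Water or 70% ethanol would carry protein away.
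7. Elute with 0.1% SDS in 20 mM Tris at pH 8. Plain water or Tris will not release it. If SDS is unwelcome, use 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5, and accept somewhat less.

Rehearse on a known amount of myoglobin, with and without reductant. Run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. A band in the flow-through calls for more salt or lower pH. If the protein is missing everywhere, it is probably on the silica, so check the reductant and elute with SDS. When all goes well, expect roughly three quarters back.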